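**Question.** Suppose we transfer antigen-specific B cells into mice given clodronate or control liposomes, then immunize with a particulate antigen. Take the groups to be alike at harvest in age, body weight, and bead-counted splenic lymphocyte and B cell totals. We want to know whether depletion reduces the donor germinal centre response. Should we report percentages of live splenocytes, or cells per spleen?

**Best answer.** Whenever a drug stands in for the removal of one cell type, its other effects can be misread as that cell's contribution. With clodronate, the candidate is a general loss of splenic B cells, which can drag every responder count down and imitate a priming failure. Some labs see it and others don't, so B cell totals are the thing to check.

Yours are equal. The fold change in a subset's count is the fold change in total B cells multiplied by the fold change in its frequency among them. With the first factor at one, there is nothing to correct.

Report cells per spleen, as usual. A percentage of live splenocytes would also move with changes in myeloid cells. Plot one point per mouse and compare the log counts.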